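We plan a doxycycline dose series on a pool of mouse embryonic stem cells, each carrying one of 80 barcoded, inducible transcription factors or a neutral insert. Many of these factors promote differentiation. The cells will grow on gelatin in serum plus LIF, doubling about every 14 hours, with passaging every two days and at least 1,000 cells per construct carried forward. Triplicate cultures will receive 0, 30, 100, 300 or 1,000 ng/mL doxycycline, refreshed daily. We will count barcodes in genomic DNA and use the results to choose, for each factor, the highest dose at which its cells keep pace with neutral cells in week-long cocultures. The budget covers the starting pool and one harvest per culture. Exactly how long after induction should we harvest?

What must this harvest predict? It must tell me whether each factor's cells keep pace with neutral cells for a week, so seven days is the natural candidate. That allows 168/14 = 12 doublings.

Would an earlier harvest do? Cells growing 10% slower lose 1.2 doublings in a week, falling to 2^(−1.2), or about 44%, of their expected share. At two days they have lost only 0.1 × 48/14 = 0.34 doublings and retain 2^(−0.34), or about 79%. Differentiation can also take days to slow growth, so I could not safely extrapolate from an early count.

Will a week erase the information by eliminating strongly affected constructs? Some may vanish at high doses, but I only need to know that those doses fail. Near the passing threshold, roughly 1,000 cells per construct keeps sampling noise small.

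Could doxycycline itself mislead me? It can impair mitochondrial translation at the upper doses, but neutral cells share each dish, and any factor-specific sensitivity would also apply in the cocultures. Daily refreshment keeps exposure steady.

What about passaging on gelatin? Differentiating cells may detach or replate differently, but that is part of keeping pace under these conditions. Similarly, cells that silence their transgene could mask a cost, but they could do so in a week-long coculture too, and harvesting later would only favor them further.

Do I need a second time point? No, because the starting pool supplies the baseline, and the untreated cultures reveal changes that occur without induction.

I would harvest at seven days, 168 hours after the first doxycycline addition, following passages on days 2, 4 and 6. I expect differentiation-promoting factors to deplete increasingly with dose relative to the neutral insert, and I am confident that this timing suits your decision.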